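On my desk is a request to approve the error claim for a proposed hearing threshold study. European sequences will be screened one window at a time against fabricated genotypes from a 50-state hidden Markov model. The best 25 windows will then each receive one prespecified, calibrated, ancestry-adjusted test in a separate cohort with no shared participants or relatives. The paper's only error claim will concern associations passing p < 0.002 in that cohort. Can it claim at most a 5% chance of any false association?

I should approve the claim as written. Those fabricated controls, known as hidden Markov knockoffs, do exceed their false discovery target when windows are tested separately in simulated European-like sequences. That would concern me if we were estimating wrong hits from the screening target.

Here the screen only nominates candidates. The claim rests wholly on independent people and a Bonferroni threshold, since 0.05/25 = 0.002. A poor shortlist would waste tests, but could not push the chance of any false association above 5%. I will sign off and let the study proceed.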